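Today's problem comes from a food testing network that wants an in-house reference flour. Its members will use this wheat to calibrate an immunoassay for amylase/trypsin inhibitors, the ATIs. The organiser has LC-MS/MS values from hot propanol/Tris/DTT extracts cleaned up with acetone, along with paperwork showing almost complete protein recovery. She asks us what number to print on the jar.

Whatever we print passes into every result calibrated against it, and her number is probably too small. Think about what the paperwork measures. Most flour protein is gluten, so you can recover that beautifully while losing a good share of the salt-soluble ATIs. Her harsher treatment tends to shortchange 0.19, 0.53 and WASI, the amylase/subtilisin inhibitor, and it buys no extra CM proteins. If the antibody recognises 0.19, the error lands exactly where it hurts.

Have her measure again using ammonium bicarbonate, 50 millimolar, pH 7.8. Fifty milligrams of flour gets two half-millilitre extractions, thirty minutes apiece, at room temperature. She pools and dries those, redissolves in Tris and propanol, and adds labelled peptides before reduction, alkylation, drying and digestion. Those peptides deal with ion suppression, remember, and cannot see extraction losses.

Not every laboratory finds the same ordering, so she should run both preparations side by side, with replicates, and compare the individual proteins. The jar should then list each ATI and name the extraction, because even bicarbonate may not get everything.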